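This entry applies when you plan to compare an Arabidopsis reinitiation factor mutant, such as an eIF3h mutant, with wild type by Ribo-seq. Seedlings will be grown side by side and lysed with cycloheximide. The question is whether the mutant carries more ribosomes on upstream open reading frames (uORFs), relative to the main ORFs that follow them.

1. Excise about 20–38 nt from monosome RNA in two or three replicates per genotype. This matters most, because the customary 27–36 nt band omits Arabidopsis's 21–25 nt footprints. They can be concentrated near start codons, so omitting them likely understates uORF occupancy, possibly by only a little.
2. Map both read ends around stop codons to recognize the two classes. Expect periodicity, common 5′ ends, and 3′ ends separated by about 7–12 nt. Do not reject a library for having few short reads, since their yield is lab-dependent and generally low.
3. Count in-frame reads within each ORF, from start through stop. Treat both classes and both ORFs alike, so that filtering creates no difference of its own.
4. Compute uORF-to-main-ORF ratios from raw counts, with all footprints and with 27–36 nt only. This shows whether size selection affects the genotype comparison in our hands.
5. If that comparison changes reproducibly enough to alter your interpretation, retain the wide band and tabulate short, long and combined results. If it holds steady, report it with the lengths used.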